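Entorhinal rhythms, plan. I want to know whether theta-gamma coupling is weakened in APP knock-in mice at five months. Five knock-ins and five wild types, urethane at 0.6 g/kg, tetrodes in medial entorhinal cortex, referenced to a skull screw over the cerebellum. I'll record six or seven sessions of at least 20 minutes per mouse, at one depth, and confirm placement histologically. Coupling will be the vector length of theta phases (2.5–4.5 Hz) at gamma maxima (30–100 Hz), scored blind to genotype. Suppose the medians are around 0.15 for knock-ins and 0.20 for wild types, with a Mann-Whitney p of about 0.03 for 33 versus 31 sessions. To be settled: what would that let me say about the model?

Genotype belongs to the mouse, and I have five per group. Sessions from one animal share its brain, electrode position and response to urethane, so the Mann-Whitney test is wrong to treat them as 64 independent observations. Coupling varies with layer, which makes clustering especially likely when each mouse is recorded at one depth.

Would that matter? With about 6.4 sessions per mouse, even a moderate within-mouse correlation of 0.3 inflates the variance roughly 2.6-fold, moving p from 0.03 to roughly 0.2. Blind scoring and histology do not repair this.

I should calculate one coupling value per mouse, plot all ten and compare five with five, or fit a mixed model with mouse as a random effect. A two-sided rank test would need almost complete separation of the groups to reach 0.05. More mice would help far more than more sessions.

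As it stands, I could say that median coupling was about 25% lower in these knock-in recordings under urethane. I could not yet conclude that the model has weakened coupling at five months.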